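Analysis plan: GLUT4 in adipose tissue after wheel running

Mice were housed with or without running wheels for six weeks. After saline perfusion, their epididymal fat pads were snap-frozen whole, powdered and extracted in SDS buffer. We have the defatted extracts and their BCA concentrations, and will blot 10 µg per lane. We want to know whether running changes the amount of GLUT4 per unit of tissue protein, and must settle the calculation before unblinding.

Normalize GLUT4 to total lane protein in the usual way. Image the total protein stain immediately after transfer, subtract background, and divide each GLUT4 band by its lane total. Balance the groups across gels, confirm with a 2.5–20 µg loading series that both signals are proportional to load, and compare groups with the mouse as the unit of analysis.

This plan would need changing if the samples were adipocytes released by collagenase in buffer containing bovine serum albumin (BSA). That albumin can persist through repeated washes and be counted as sample, which lowers normalized expression. It can also attract antibody at 60–65 kDa, near GLUT4 at about 54 kDa. Cells destined for immediate lysis are therefore best digested without it.

These pads, however, were frozen whole and never entered an isolation buffer, so there is no BSA to carry over. The BCA values stand as measured, and no albumin correction or substitute reference is needed. We will report the difference between groups, with its confidence interval, as a result for whole tissue.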